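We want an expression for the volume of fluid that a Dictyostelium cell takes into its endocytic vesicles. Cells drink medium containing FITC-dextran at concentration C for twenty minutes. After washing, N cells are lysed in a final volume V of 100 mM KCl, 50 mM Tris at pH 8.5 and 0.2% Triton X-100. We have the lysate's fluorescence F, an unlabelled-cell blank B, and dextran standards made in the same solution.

When isolated vesicles must stay acidic, monovalent ions above roughly 25 mM can cause clumping and proton loss, favouring low-salt sucrose buffer. Findings vary among laboratories, so such work warrants a salt series. Here, Triton dissolves the membranes, leaving no gradient to protect, and the KCl can stay.

Each cell retaining a volume v contributes an amount Cv of dye, so the lysate concentration is NCv/V. All dye experiences the standards' pH. With standard slope s, it follows that F − B = sNCv/V, and therefore v = (F − B)V/(sNC).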